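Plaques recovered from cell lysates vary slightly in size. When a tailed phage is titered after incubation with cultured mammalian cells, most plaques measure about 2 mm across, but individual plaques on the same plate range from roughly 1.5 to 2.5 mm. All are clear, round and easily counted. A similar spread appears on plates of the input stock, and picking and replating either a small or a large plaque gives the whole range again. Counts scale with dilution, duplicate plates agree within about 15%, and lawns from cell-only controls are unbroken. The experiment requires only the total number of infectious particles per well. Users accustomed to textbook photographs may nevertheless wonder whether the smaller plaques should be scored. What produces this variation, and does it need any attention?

This is normal plaque variation and needs no attention. Score every plaque, small or large, as one plaque-forming unit.

Much of the spread comes from timing. A phage that meets a bacterium immediately starts its plaque earlier than one that diffuses through the top agar for a while, and because plaques largely stop expanding when the lawn matures, late starters stay smaller. Chance differences in the first few bursts and local differences in agar depth and lawn density add to the effect.

The useful checks have already been done. Small and large plaques each regenerate the whole range, so the difference is not heritable, and the input stock shows the same spread, so exposure to mammalian cells did not cause it. Proportional dilutions and unbroken control lawns support the counts, while 15% agreement between duplicates is about what counting statistics predict at around 100 plaques per plate.

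Continue using plates with roughly 30 to 300 plaques. Divide the mean count by the volume plated in mL and by the dilution (for example, 0.0001), then multiply by the total lysate volume in mL to obtain PFU per well.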